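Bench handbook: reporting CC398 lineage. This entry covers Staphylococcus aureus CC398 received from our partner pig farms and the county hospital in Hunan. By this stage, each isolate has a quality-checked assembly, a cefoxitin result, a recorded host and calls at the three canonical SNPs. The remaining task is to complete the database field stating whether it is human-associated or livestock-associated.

1. Never copy a "human" SNP call into this field. It excludes only the classic livestock lineage, and China's own animal-adapted clade, including pig MRSA, gives that call too.

2. Build a recombination-masked core-genome tree with international references and regional animal, worker and patient genomes. Regional animals are essential for recognising the clade. Keep methicillin-susceptible isolates, because most members are susceptible.

3. Overlay host, SCCmec, resistance genes, scn, chp and sak, because hosts and gene content should agree across a clade.

4. Enter "classic livestock" for members of the clade with livestock SNPs, which usually carry tet(M). That lineage also occurs in China.

5. Enter "regional livestock" for supported members of the regional animal clade lacking a complete immune evasion cluster. Use tet(L), erm(B) and aac(6')-aph(2'') only as support, since resistance genes move between lineages.

6. Enter "human-associated" for members of human clades, which generally retain immune evasion genes. Mark anything else "unresolved" to avoid guessing.

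7. Record patients' animal contact separately, because livestock ancestry does not prove exposure.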